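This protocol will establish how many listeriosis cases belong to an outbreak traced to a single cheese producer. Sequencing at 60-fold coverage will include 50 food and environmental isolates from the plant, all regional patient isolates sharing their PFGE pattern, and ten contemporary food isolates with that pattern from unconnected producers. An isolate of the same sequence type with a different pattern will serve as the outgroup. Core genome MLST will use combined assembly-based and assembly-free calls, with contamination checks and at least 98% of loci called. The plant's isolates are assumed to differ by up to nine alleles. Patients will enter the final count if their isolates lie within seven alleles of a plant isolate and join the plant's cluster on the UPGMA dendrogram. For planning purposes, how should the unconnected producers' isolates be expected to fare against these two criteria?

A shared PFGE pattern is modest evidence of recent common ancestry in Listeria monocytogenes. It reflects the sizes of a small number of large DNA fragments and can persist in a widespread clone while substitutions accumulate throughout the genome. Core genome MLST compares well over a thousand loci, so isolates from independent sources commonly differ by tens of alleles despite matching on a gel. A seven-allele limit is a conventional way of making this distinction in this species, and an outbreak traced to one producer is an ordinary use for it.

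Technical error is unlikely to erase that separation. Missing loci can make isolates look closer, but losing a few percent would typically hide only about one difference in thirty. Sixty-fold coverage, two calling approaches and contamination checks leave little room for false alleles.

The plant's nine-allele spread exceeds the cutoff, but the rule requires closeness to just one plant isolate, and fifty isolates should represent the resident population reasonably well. Could an outsider benefit from that same allowance? It too needs to be near only one of the fifty. Listeria's core genome changes slowly, so a nine-allele spread may represent years of descent, long enough for a lineage to reach businesses with no present connection. Selecting the ten isolates by PFGE pattern favors any such relatives. One could lie closer to a plant isolate than the plant's isolates lie to each other.

UPGMA would offer little protection. It joins groups by average distance and assumes equal evolutionary rates, so a close outsider can enter the cluster before a divergent true member. Tightening the cutoff would risk losing real cases.

The plan should therefore allow for some unconnected isolates passing both criteria, although the number cannot be predicted and may be zero. Patients infected elsewhere could pass too and inflate the count. Membership should instead be judged by clade on a neighbor-joining tree rooted on the outgroup, which permits unequal rates, and confirmed by whole-genome MLST or SNPs. That tree is not guaranteed to succeed either, so the ten outsiders should be seen to fall outside the clade before patients are counted in light of their exposure histories.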